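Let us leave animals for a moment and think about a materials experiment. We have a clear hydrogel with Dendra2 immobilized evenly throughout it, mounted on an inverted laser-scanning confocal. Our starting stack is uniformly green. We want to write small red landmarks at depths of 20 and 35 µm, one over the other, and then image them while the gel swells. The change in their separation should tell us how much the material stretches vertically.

A red landmark arises wherever the protein absorbs enough converting light, and that light passes through the gel on both sides of the focus. At 405 nm, one color is sufficient, so you write elongated streaks that tend to run together.

Now suppose conversion takes two colors. Blue puts Dendra2 into a state lasting milliseconds, and red carries it onward. This is primed conversion, and the double requirement is probably why it favors the focus. You might expect to need separate beam paths, but with visible red and a high aperture, the stock microscope will do.

So take an NA 1.30 objective. Lower apertures quickly cost you the advantage. Apply 2 µW at 473 nm together with 1 mW at 635 nm, and raster a small spot at about 2 µs per pixel for seconds to a minute. Expect marks around 4 µm tall at 20 µm depth, and twice that by 50 µm. Your gel may differ, so excite at 559 nm and measure their axial profiles first.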